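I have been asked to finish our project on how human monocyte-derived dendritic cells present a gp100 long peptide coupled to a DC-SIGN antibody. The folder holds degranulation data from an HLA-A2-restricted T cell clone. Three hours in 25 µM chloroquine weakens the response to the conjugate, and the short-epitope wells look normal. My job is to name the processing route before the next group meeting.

What do those short-epitope wells actually tell me? Chloroquine at this exposure can lower surface HLA-A2, and plentiful peptide probably saturates the clone anyway. The trickle of epitope from the conjugate would have no such margin. Evidence for this loss is thin, so I need to look in our cells.

First I will stain HLA-A2 after each drug, copying the assay's dose, timing and activation state, and calculate (drug − background)/(vehicle − background) per donor. I will also dilute the short epitope until it matches the conjugate's response and retest chloroquine there. If HLA-A2 drops, I can only write "chloroquine-sensitive, with processing and MHC-I availability unresolved."

For the route, I will use 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, each from 30 minutes before the pulse until its end, provided HLA-A2 and viability hold. Inhibition by both proteasome drugs would suggest cytosolic processing, which I would confirm by blocking TAP.

I also need a duplicate plate receiving 100 ng/ml LPS together with antigen. TLR4 signalling can make presentation proteasome-dependent, so I may have two routes to report.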